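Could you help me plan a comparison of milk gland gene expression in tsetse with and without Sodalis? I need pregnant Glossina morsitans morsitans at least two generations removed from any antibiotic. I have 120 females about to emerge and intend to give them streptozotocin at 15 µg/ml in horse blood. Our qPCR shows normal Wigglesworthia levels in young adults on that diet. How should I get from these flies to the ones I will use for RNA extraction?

Lower the dose first, or you may have too few descendants to sample. Feeding 2.5–20 µg/ml withers the ovaries and allows one larva per mother at best, however normal Wigglesworthia looks. Use 0.5 µg/ml in every meal from emergence through reproduction, which maintains breeding and yields cleared progeny. Because that figure comes from a single colony, check larvae per surviving female against untreated flies for at least two cycles. Retain all pupae, screen offspring by qPCR and culture, and intercross negative cohorts without drug. Reconfirm their symbiont status before collecting RNA.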